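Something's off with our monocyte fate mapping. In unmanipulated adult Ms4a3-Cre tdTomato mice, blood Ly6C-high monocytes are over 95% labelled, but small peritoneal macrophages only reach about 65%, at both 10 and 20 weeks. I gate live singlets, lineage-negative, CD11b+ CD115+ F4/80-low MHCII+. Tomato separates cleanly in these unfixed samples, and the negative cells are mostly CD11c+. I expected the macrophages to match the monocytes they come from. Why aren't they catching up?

Most likely your macrophages have caught up, and the gate also contains dendritic cells. Ms4a3-Cre labels GMP-derived monocytes but largely spares DCs, and in the resting peritoneum the CD115+ CD11c+ subset contains both macrophages and probable DCs. That fits your CD11c+ negatives, while the plateau from 10 to 20 weeks argues against slow replacement.

Start by splitting your existing files by CD11c. If the CD11c-negative fraction approaches blood labelling, you have a mixed gate. Some true small macrophages express CD11c, though, so for the next run I would do the following.

- Split the CD11c+ cells by intracellular RELMα, with an identically processed FMO. RELMα+ macrophages should approach blood labelling, while the negatives should be mostly unlabelled DCs. Check that Tomato survives fixation and permeabilisation against an unfixed aliquot.
- Add CD88 and CD26, with FMOs. Macrophages should lean towards CD88, and DCs towards CD26. CD64 and CD206 won't resolve this subset. CD226 helps identify mature small macrophages but isn't exclusive to them.
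- Define the populations without using Tomato, then compare each with blood monocytes from the same mouse.
- Keep cells cold, since CD115 falls with warming and blurs the boundary.

If the negatives still look like macrophages, consider an origin that bypasses the GMP, such as MDP-derived monocytes, although your blood labelling means these would need to be preferentially recruited or retained. Poor recombination is unlikely at over 95%.

Lacking RELMα doesn't prove a cell is a DC, so check Ly6C for maturing monocytes. If markers don't settle it, sort both Tomato fractions unfixed and compare Zbtb46 and Flt3 with Mafb by qPCR, or use Zbtb46-GFP mice. Meanwhile, report the CD11c+ and CD11c-negative fractions separately.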